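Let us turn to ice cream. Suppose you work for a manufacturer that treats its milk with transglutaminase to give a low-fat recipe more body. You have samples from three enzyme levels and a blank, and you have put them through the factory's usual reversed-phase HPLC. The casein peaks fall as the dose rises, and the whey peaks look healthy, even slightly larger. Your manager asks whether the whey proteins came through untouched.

Run a gel before you answer. Use non-reducing SDS-PAGE on a 4–20% gradient, and load every dose beside milk protein standards. Include a blank that had exactly the same heating, plus some unheated milk so you can see what heat alone did. Now watch the whey monomer bands. If they fade as the dose climbs, those proteins are being modified, however good the chromatogram looks. To put a percentage on it, you need calibrated densitometry.

Why go to this trouble? Ask yourselves where the missing casein went. It is still in the sample, linked into new products, and your detector adds up everything that leaves the column together. Milk has about four times as much casein as whey protein, so a little stray material could cover a real loss and even enlarge the peak. That is the probable explanation, although the interfering species have not been identified.

And please don't just try another HPLC method, which may mislead you differently. Until an independent separation agrees, tell your manager that survival is unconfirmed.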